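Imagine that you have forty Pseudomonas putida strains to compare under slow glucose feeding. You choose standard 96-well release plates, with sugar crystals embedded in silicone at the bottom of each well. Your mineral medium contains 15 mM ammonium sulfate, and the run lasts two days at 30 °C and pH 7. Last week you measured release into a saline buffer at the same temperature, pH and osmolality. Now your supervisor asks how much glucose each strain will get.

If you quote last week's number, you will be about twofold too high. Your medium has 30 mM ammonium, and with this matrix, anything above roughly 20 mM cuts measurable delivery in half. Ammonia may react with the concentrated glucose inside the silicone, although that explanation remains tentative.

So the decision that matters most is what you put in the calibration wells. Use your real medium, nitrogen source included, and leave out only the cells. Across the two days, sample three separate wells each time, and weigh to correct for lost water.

Now plot glucose mass against time and fit m = v × t + m0. The slope v is your feed rate. The intercept m0 is the opening burst, so don't force it to zero. Leave out points beyond about 13 mg, where these plates saturate in ammonium medium.

What if your conditions shift? Call that slope v_ref, then change one factor at a time and measure each new rate, v_i. Expect faster release in warmer or more dilute medium, little change between pH 6.5 and 8, and much faster release near pH 5. Multiply the ratios together: m = v_ref × Π(v_i / v_ref) × t + m0.

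Challenge that equation with combinations you did not fit. Errors should fall within the roughly 10% variation between wells. Acidic medium without ammonium needs direct measurement, since the two effects may interact.

Then add your bacteria and confirm that glucose really limits them. After the batch phase, residual glucose should be near zero, and oxygen transfer should settle onto a low plateau.

Finally, your fit belongs to this plate and this medium. It won't carry straight over to complex broth, or to pumped or enzymatic feeds. One high-release silicone almost ignores ammonium, pH and osmolality, and has a bigger burst. When you change plates, calibrate again.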